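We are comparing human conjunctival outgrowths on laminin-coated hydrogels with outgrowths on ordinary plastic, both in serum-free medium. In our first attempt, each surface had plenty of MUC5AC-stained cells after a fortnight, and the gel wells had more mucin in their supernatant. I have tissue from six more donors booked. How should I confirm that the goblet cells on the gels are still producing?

Build the experiment around MUC5AC transcript and full-size protein, measured against each donor's starting cells. Outgrowths can lose nearly all of both while still staining and releasing mucin, possibly from old granules. Your higher supernatant reading could also simply reflect more cells.

When tissue arrives, isolate some epithelium with dispase and freeze RNA and protein. Plate enough sisters to harvest both surfaces at 7 and 14 days, leaving the explants out.

Start with RT-qPCR. Calculate ΔCq as MUC5AC Cq minus mean reference Cq, using genes stable across your samples, for example CYC1, ATP5B, RPL13A and TOP1. Provided efficiencies approach 100%, 2^−(ΔCq at harvest − ΔCq at isolation) gives the expression remaining. Believe a blank only when your references and the starting sample's MUC5AC amplify.

Then put lysates and supernatants through a UEA-1 enzyme-linked lectin assay. Use the same collection window throughout and normalize to total cell protein. Watch each pool separately, because their ratio can look healthy while both shrink. Remember that UEA-1 detects more than MUC5AC.

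For the MUC5AC blot, run reduced lysates on 3–8% Tris-acetate gels and measure the smear at approximately 500 kDa and above per microgram loaded. Take no comfort from 100–200 kDa bands, MUC2 or MUC6, which can survive the decline.

Keep microscopy as support, adding CK13 and MUC1 and scoring round and elongated MUC5AC-positive cells apart. Squamous markers in elongated cells only hint at lost identity.

Call a surface successful only if transcript stays quantifiable, the smear stays clear, and these and both mucin pools hold between harvests. Check against the starting cells, since much can disappear in week one. I expect your plastic arm to fail, and the gels remain unproven. Evidence is slight and validated thresholds are lacking, so use sister-well scatter and pilot donors to set yours. These assays will not separate shutdown from overgrowth or predict recovery after grafting.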